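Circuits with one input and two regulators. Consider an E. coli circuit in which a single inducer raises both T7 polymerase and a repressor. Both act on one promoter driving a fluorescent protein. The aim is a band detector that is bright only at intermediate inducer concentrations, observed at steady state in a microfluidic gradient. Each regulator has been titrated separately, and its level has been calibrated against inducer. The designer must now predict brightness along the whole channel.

A standard competition model can predict darkness at the high-inducer end, where repressor dominates. The real circuit may brighten there again. Repression leaves a residual output that is insensitive to further repressor but proportional to polymerase, and polymerase is still increasing. A constant baseline cannot reproduce this rebound.

For each position, convert inducer to polymerase T and repressor R, then calculate

x = T/K_A,

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Here K_A is the activation constant of the promoter core. It is fitted from the unrepressed polymerase titration together with background β, maximum α and exponent m, which should not be fixed at one. The separate repressor titration yields K_R and n. Its plateau, provided repressor is still accumulating, yields δ = (floor − β)/x.

Where the fraction becomes negligible, output follows β + δx. To darken that region, reduce polymerase or use a core with larger K_A, then recalculate the peak. A different operator arrangement may also help, but it needs its own K_R, n and δ. Transfer across polymerase levels has had limited testing, so verify one high-inducer point directly.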